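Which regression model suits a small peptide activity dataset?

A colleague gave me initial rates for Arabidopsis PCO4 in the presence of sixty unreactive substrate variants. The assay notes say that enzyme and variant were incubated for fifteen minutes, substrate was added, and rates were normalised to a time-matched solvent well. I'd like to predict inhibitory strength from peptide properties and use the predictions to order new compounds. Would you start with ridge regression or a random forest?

Fix the training labels first, because either model would learn something other than inhibitory strength. During that incubation, a substrate mimic can prime PCO4 to run several times faster. Each label may therefore blend enhancement with inhibition, and an inhibitor can even land above the solvent value. Normalising does not remove the effect, because solvent wells contain no mimic. Nor can you apply one correction factor, since enhancement varies between peptides.

Ask your colleague to rerun the variants premixed with substrate, so that the enzyme encounters both at once. Use R = initial rate with variant / initial rate with solvent from that arrangement as your target. Count a variant as inhibitory only when R is below one beyond control scatter, and confirm with a dose series in the same order.

Have preincubated wells run alongside, with solvent and unrelated-peptide controls for each arrangement. Store those ratios separately. Higher values there suggest priming and show how far your own series is affected. Finally, don't label R near one as non-binding, because residual enhancement can offset inhibition.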